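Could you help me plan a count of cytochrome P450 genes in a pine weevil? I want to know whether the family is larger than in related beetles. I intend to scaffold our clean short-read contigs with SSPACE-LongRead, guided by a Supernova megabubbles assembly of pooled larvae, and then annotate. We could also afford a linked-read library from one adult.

Make that single-adult library, export its assembly in pseudohap2 style, and count P450s on just one of the two pseudo-haplotypes. With reads from one animal, this gives far less duplication than megabubbles and keeps BUSCO completeness.

The route you propose is known, in one weevil species, to turn clean contigs into scaffolds with most BUSCO genes falsely duplicated. Gene counts rise too, which you could easily read as a family expansion.

A pseudo-haplotype can still carry spare alleles. Before annotating, look for duplicated BUSCOs, stretches at half the normal read depth, and a total length above the k-mer genome size estimate from that adult. If these point to allelic copies, run Purge Haplotigs and measure again. Repeat the checks after any scaffolding.

For near-identical P450s, map the reads to an assembly holding each candidate only once. About twice the depth of single-copy genes supports two real copies, so count both. Where the depth matches that of single-copy genes, count one.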